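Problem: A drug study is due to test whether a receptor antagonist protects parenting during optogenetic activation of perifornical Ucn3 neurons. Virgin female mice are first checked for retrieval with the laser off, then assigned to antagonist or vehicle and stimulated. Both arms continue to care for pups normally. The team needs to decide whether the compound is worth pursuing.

Calling the compound either protective or useless would be premature, because the vehicle arm shows no suppression to reverse. The retrieval check is a likely cause, since one unstimulated first encounter can establish parenting that withstands Ucn3 activation. Start again with pup-naive females and omit screening. In both arms, run laser ON, OFF, ON at fixed intervals, with identically tested fluorophore controls. Expect the deficit mainly in the second ON session. Evidence for this order effect is thin, so confirm that deficit under vehicle before asking whether the antagonist reduces it.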